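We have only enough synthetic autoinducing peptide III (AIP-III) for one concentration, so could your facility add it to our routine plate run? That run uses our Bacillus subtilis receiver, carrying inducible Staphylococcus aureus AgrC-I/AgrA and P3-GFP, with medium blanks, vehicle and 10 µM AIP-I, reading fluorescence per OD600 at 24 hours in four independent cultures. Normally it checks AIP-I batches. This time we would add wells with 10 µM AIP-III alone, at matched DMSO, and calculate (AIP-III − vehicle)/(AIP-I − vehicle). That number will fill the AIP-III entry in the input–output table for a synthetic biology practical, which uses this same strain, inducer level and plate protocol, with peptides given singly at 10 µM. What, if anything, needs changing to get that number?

The required number is the response to 10 µM AIP-III alone, relative to AIP-I, in this particular receiver. The issue is whether anything would make the measured ratio misrepresent the practical.

AIP-III is a non-cognate peptide for AgrC-I and is generally expected to inhibit it. Wells containing AIP-III alone cannot reliably distinguish antagonism from inactivity, since that requires competition with AIP-I. However, the practical gives peptides singly, so competition has no bearing on the entry. A value near zero would be valid, as would a negative one if basal signalling is suppressed.

Receptor abundance in a heterologous host, combined with a high peptide concentration, might instead allow some activation. The AIP-I response may also be saturated. These possibilities would limit claims about potency or native S. aureus, but the students will use the same strain, inducer level and dose, so they should see the same behaviour. One concentration is enough.

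Over 24 hours, the peptides could degrade at different rates, while GFP accumulates and the cultures reach stationary phase. Again, the practical shares that protocol, so these effects belong in the number. Matched DMSO accounts for the solvent, medium blanks and vehicle subtraction remove background, and OD600 normalisation treats growth differences just as the class will.

The ratio would become unstable if AIP-I barely exceeded vehicle. Yet that separation is what the routine batch check already relies on, and it is measured in the same run. Four independent cultures will show how much the ratio varies.

Nothing needs changing. Add the 10 µM AIP-III wells at matched DMSO and enter (AIP-III − vehicle)/(AIP-I − vehicle) in the table as planned.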